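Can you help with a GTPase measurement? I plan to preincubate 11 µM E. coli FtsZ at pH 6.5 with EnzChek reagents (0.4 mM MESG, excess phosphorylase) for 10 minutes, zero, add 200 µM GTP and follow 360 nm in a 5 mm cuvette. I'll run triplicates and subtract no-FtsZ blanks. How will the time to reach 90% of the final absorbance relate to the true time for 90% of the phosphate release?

Absorbance will track phosphate release if the coupling reaction is fast and its response stays proportional throughout the run. Complete hydrolysis of the GTP to GDP yields 200 µM phosphate, which consumes only half of the 400 µM MESG. Modest phosphate contamination in the protein or buffer is consumed before zeroing and leaves that margin largely intact. The usual absorbance change of about 11,000 per molar per centimetre would give roughly 1.1 in a 5 mm cell. At pH 6.5 the change is smaller, but a constant scale factor cancels when the trace is expressed as a fraction of its final value. Neither reagent exhaustion nor detector saturation is likely.

Coupling lag is a second consideration. At a rough turnover of two to five GTP per FtsZ per minute, the reaction takes several minutes or more, slowing as GDP accumulates. Excess phosphorylase clears phosphate within seconds, whereas the lag would need to approach half a minute to matter much. The slowing caused by GDP belongs to the true release curve, so it introduces no measurement error.

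FtsZ polymers also scatter at 360 nm, and a blank without protein cannot remove this contribution. Near the 90% point, turbidity equal to 1% of the final signal would be read as one extra percentage point of reaction. Thin filaments and modest bundles at about 0.45 mg/mL should contribute roughly a hundredth of an absorbance unit or less in this cell, and they are disassembling by that stage. Heavy bundling would be needed to shift the time substantially.

The time to 90% of the final absorbance should therefore closely match the true time to 90% phosphate release, probably within several percent, with a coupling delay of only seconds. Timing should start at GTP addition, and recording should continue until the blank-subtracted trace reaches a clear plateau.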